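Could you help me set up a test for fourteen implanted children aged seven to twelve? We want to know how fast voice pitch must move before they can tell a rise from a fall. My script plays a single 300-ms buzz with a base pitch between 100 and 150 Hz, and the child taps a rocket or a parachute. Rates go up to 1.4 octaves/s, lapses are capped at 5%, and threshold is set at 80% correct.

Change the task first. Children will tend to tap the rocket for any high buzz, including a steep fall, and varying the base does not stop them.

Instead, make a rise and a fall that both cover base to base × 2^(0.3 × rate). Play either as the reference, then both in shuffled order, with 300-ms gaps and levels varied by only ±3 dB. Ask which of the last two was different. Height now favors neither answer, although success does not prove they can label direction.

Your sweeps are also too shallow, since implanted children's thresholds lie around 2.5 octaves/s. That figure is tentative, so bracket each child's transition. Practice at 11 octaves/s until 16 of 20 answers are right, then shuffle doubling rates from 0.17 to 11, with ten trials per rate and direction.

Finally, some children will never hold 80%. Fit each target direction with a Weibull function of log rate and a 0 ± 30% lapse prior. Report where the inverse-normal transforms of the two fitted accuracies sum to 0.77, about 65% correct, and state that convention.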